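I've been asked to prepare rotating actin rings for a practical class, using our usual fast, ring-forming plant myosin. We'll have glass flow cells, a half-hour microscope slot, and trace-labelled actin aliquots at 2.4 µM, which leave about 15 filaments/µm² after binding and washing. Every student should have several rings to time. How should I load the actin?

My instinct is to use it at full strength, since rings need collisions. Yet taking the highest available dose can cost yield if it carries a process past its peak. In bacterial mating, surplus DNA donors can kill recipients by engaging them repeatedly, leaving fewer modified cells. With actin, the penalty is late, sparse rings, apparently because crowded filaments stay in the streams set up by perfusion.

That takes a density well above the onset of collective motion, though. My undiluted aliquots give 15 filaments/µm², which is near that onset and just where this motor makes rings reliably.

Full strength it is. I'll bind the actin as supplied, wash, add ATP, and have the students start timing after ten minutes.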